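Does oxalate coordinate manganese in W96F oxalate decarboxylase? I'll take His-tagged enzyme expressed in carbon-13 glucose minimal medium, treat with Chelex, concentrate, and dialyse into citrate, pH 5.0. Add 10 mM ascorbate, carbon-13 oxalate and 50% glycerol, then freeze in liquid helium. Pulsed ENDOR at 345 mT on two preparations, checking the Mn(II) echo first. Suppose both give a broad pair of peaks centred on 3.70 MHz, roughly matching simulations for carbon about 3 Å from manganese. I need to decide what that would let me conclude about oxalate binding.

This result would show that carbon-13 lies close to Mn(II), but it would not establish that oxalate binds. Growth on carbon-13 glucose labels the whole protein, including the metal's own ligands.

At 345 mT, 3.70 MHz is the carbon-13 Larmor frequency, so it identifies the nucleus without identifying the molecule. Each manganese site has three histidines and a glutamate. The imidazole carbons next to the coordinating nitrogens, and the glutamate carboxylate carbon, lie roughly 3 to 3.4 Å from the metal, much like the carbons of coordinated oxalate. That makes about seven labelled protein carbons per site, against one or two from oxalate. They would give a broad pair of peaks even with no oxalate present, and a second preparation would simply reproduce it.

Natural-abundance carbon-13 in citrate, ascorbate or glycerol is a minor concern at 1.1%, and an instrumental artefact is unlikely to form a pair around this frequency. The enriched protein is the background that matters, and neither Chelex nor dialysis removes it.

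Express the enzyme with unlabelled glucose, then compare matched samples containing carbon-13 oxalate and unlabelled oxalate. A pair that appears only with labelled oxalate, with a coupling consistent with about 3 Å, would support direct coordination, provided the samples are frozen before appreciable turnover. If the labelled enzyme has already been made, running it without oxalate will show how much signal the protein supplies by itself.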